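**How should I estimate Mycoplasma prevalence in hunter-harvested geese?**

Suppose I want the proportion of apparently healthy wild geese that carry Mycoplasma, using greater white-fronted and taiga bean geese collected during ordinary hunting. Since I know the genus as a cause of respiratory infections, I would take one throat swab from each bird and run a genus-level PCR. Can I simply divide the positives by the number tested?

**Best answer**

That fraction would make common carriage look rare. In these two species after hunting, throat swabs miss almost all the carriers that cloacal swabs reveal. My own view is that goose mycoplasmas live chiefly in the cloaca and reproductive tract.

With live birds or other species, regions or seasons, I would test both sites in the first 15–20 birds before choosing. For yours, a throat swab adds little or nothing. Take one cloacal swab each, run a genus-specific 16S rRNA PCR, and report the positive fraction as detected carriage.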